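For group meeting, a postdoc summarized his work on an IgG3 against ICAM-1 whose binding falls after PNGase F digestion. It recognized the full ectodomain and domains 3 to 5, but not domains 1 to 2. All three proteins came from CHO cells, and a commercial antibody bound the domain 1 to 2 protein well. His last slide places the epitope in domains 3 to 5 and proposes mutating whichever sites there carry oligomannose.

The commercial antibody vouches only for its own epitope. Another epitope on that same fragment could be unavailable, yet bind well when its domain is expressed alone. A shared CHO host does not exclude this. Construct boundaries might alter exposure or glycan processing, although the cause and frequency are unknown. He should therefore test all five domains separately, beside his existing proteins, with the antibody kept as IgG3.

Restricting mutations to oligomannose sites is a second gap, since PNGase F removes complex glycans too. Weaker binding to antigen from GnTI-deficient cells, once its lower mass is verified, would point to processed glycans. Either way, he should knock out each N-linked site in any reactive domain and rank the mutants by titration area relative to wild type.

Sites whose loss lowers binding must then be removed from the full ectodomain, alone and in combination, alongside a deletion of the region. For now, the slide can say that the antibody binds isolated domains 3 to 5, leaving its site on intact ICAM-1 open.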